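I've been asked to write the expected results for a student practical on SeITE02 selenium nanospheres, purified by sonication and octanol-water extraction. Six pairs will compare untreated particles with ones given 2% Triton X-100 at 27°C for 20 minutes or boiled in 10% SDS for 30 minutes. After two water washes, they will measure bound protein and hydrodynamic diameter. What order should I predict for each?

The design looks like a dose series of none, a little and a lot. Yet the treatments differ in kind, and different reagents take different things from a mixed layer. If only part of that layer prevents sticking, the order of material lost need not match the order of damage.

Protein is our measure of loss, but this cap is rich in lipid, and its stability may depend on an inner layer that Triton disturbs. That explanation is unproven. Still, an answer sheet with diameter rising neatly from untreated to Triton to SDS could have me marking good data wrong.

For protein, I'll predict little loss with Triton and loss of most with SDS. For diameter, I'll predict an increase with Triton, without a figure, and explain that the milder detergent can aggregate the particles more. I'll leave the SDS diameter open. This very strain can show no significant change or swell in apparent size by about half as cap is removed, and the cause of that conflict is unknown.

Other labs don't all see the same pattern, so I'll rehearse on three independent batches. I'll assay lipid and carbohydrate alongside protein, and check clustering separately by electron microscopy, since polydispersity after Triton can reach 0.9 and make diameters unreliable. Students will report cap loss and aggregation as two separate findings.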